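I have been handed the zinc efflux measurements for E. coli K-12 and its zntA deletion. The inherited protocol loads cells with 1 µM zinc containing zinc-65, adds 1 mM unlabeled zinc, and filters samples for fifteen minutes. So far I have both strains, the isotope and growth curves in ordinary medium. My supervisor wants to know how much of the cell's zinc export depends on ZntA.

A hasty result would blame all of the mutant's slower label loss on the missing pump, when my chase could cause part of it. That millimolar zinc is also a dose. If influx outruns export, the surplus may inhibit the cells or dilute the tracer inside them. A tenfold stronger chase can then cut measured efflux by a third or more.

First, and most important, I will measure each strain's IC50, the zinc concentration that halves growth, in the assay medium. Deleting exporters can lower it over a hundredfold, so the parent's value will not do. I will start near a tenth of each IC50, keeping a large excess over the tracer, and include a shared dose that both tolerate.

Second, I will estimate how much tracer uptake continues. The fraction is (Km + L)/(Km + L + U), where Km is the uptake constant, L the tracer concentration and U the chase concentration. If it is substantial, my rate is a net rate. A parallel 100 µM EDTA chase can suppress uptake without adding zinc.

Third, I need total cellular zinc by ICP-MS before and after each chase, because counts cannot reveal unlabeled overload. Parallel cells loaded with enriched zinc-67 will give both total zinc and retained label.

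Fourth, I will fit C(t) = C0 × exp(−kt) and calculate the initial rate, k × C0. A fitted C0 above the measured load inflates this, so I will also compare k and the fraction retained, alongside unchased cells.

Finally, I will try several doses. Wherever label loss slows while total zinc soars, I will call it overload and go lower. I cannot say that total export fell, since tracer flux is total flux times the labeled fraction of the exportable pool.

The evidence for this slowdown is narrow and its mechanism unresolved. My parent strain may show none, which the dose series will tell me.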